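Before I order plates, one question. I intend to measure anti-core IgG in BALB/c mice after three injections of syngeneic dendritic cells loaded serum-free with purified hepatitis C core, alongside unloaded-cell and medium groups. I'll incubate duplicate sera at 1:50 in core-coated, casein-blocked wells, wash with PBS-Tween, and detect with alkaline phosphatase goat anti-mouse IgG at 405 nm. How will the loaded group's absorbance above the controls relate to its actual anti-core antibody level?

The detail I notice is the serum-free loading. Dendritic cells handled in fetal calf serum can immunise mice against bovine proteins, and those antibodies can then bind blocking reagents and mimic a specific response. You've avoided the main source of that, and syngeneic cells shouldn't provoke alloantibodies either.

Still, 1:50 is fairly concentrated serum, so could IgG from the vaccinated mice simply stick to any coated well? Some will, but to create a false difference it would have to stick much more in the loaded group than in the unloaded group. Those mice get the same cells and the same three injections, so any general rise in IgG should be largely shared. Adding one purified protein is unlikely to change total IgG much, and casein blocking with Tween washes should keep that background low. It will show up in the control absorbance that you are already comparing against.

So the loaded group's excess absorbance, particularly over the unloaded-cell group, should reflect real anti-core IgG, with more antibody giving more signal. The relationship is roughly proportional in the assay's working range and flattens as the coated antigen or the readout saturates. At a single dilution you have a relative measure, so twice the absorbance needn't mean exactly twice the antibody. That is fine for asking whether loading induced a response. Go ahead and order the plates.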